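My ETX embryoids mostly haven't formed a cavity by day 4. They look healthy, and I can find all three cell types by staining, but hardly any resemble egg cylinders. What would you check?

My best bet is that the cells are present but poorly arranged, particularly the XEN layer. It supplies the basement membrane that polarises the ES cells, which must form a rosette before opening a lumen.

The quickest test is to stain twenty or thirty unselected structures on days 3 and 4 for Oct4, Tfap2c, Gata4 and F-actin, with a second set for laminin and podocalyxin. Take confocal stacks, since small lumens are easily missed in brightfield. Then work through these causes.

1. XEN coverage may be inadequate or misplaced. Patchy laminin with unpolarised ES cells underneath suggests too little. A shell around ES alone, with TS outside, suggests too much, since XEN binds ES more strongly than TS does and can wall it off in the first day. This dose effect may not hold for every line, so use an earlier passage and compare half, usual and 1.5 times the XEN input, looking for ES and TS touching inside one XEN layer.

2. The starting numbers may be off. Multiple compartments or large solid balls suggest overloading or clumps. Strain, recount and aim for roughly 6 ES, 16 TS and 4 to 5 XEN cells per microwell.

3. The ES cells may not be leaving naive pluripotency, which lumen opening requires. Look for persistent Nanog and little Otx2 or podocalyxin despite good laminin. Wash twice before mixing and keep 2i/LIF out of the assembly medium.

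4. The TS cells may have differentiated. Suspect this if their compartment is small or loose and the stock has flat, giant or Cdx2-negative cells. Thaw an earlier vial, use fresh FGF4 and heparin, and deplete any feeders.

5. Culture conditions may be slowing development. If the organisation is right but stalls at rosettes, remove ROCK inhibitor after 24 hours, feed daily and allow another day. Try another serum lot if that fails.

If staining is inconclusive, embed ES cells alone in Matrigel in N2B27 without 2i/LIF. Lumens within 48 to 72 hours point to the partner cells or assembly conditions, while failure suggests changing the ES stock. Even good runs yield only a minority of egg cylinders, so 10 to 20% would be a respectable target.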